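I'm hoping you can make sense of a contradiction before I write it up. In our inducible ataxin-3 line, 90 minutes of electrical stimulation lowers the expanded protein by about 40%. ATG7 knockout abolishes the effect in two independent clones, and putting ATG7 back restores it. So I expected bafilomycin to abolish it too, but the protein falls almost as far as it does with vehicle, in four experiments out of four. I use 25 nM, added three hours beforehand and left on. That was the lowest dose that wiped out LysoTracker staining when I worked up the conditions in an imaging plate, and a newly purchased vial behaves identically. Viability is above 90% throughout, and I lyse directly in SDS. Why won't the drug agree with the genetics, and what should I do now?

My best bet is that the block isn't holding during stimulation. Electrical stimulation can largely erase bafilomycin's LC3-II buildup, so a dose established in unstimulated cells may mislead. Why is unclear, and it may not happen in your line, so test it first.

Run vehicle and bafilomycin, each with sham and stimulation. Harvest as stimulation ends, before markers can rebound, and blot LC3-II. Confirm it rises in drug-treated shams, then divide the bafilomycin-minus-vehicle difference under stimulation by that under sham. A ratio well below one leaves the block unverified. If so, check lysosomal pH, and test for drug inactivation by applying medium stimulated without cells to fresh cells.

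There are three other possibilities, likeliest first:

- The dose is too low. LysoTracker can disappear before proteolysis stops, and denser cultures may need more. Compare 25, 100 and 200 nM in your actual stimulation dishes, with a one-hour pretreatment. Confirm inhibition under stimulation by loss of DQ-BSA dequenching and a plateau in LC3-II accumulation. Leupeptin at 100 µM, or E-64d plus pepstatin A at 10 µg/mL each, preloaded for several hours and validated likewise, gives an independent check.
- The protein is being secreted. Secretory autophagy can require ATG7 yet persist or increase with bafilomycin. Collect serum-free medium, clear cells at 300 g, TCA-precipitate it and blot for ataxin-3, measuring LDH to check for leakage.
- The protein is becoming SDS-insoluble. This fits the genetics less well, but check the stacking gel and run a filter trap.

Save the medium from every dish. If a verified block abolishes the drop, the drug and genetics agree. If the missing protein appears in the medium, but not with ATG7 knockouts, pursue secretion. If neither happens and nothing is insoluble, use a doxycycline washout or equivalent chase, with and without MG132, to separate reduced synthesis from proteasomal loss.

For now, "ATG7-dependent loss" is the wording your data support.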